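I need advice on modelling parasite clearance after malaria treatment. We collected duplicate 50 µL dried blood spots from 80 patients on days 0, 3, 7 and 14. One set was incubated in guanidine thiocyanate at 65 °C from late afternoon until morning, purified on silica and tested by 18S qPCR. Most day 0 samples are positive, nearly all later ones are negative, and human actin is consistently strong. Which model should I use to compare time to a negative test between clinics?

An interval-censored survival model suits those visits, but first you need trustworthy negatives. Overnight lysis under your conditions can reduce recovery of scarce parasite DNA thirtyfold or more while improving human DNA recovery. Patients could therefore appear to clear early, with actin giving no warning. Positive day 0 samples do not establish sensitivity at later, lower densities.

1. Prepare fresh buffer containing 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Follow this closely, because formulation changes can also hurt parasite recovery without much effect on actin.
2. Check the timing before using your duplicates. The effect is known from one laboratory's cultured parasites, and its mechanism is unexplained. Extract at least three control spots at about 2,000 parasites/mL for one hour and three overnight, then run duplicate reactions.
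3. Compare the parasite Cts. Assuming efficient amplification, overnight recovery relative to the short incubation is about 2^(one-hour Ct − overnight Ct). If the overnight extracts do not amplify, substitute your detection-limit Ct to obtain an upper bound.
4. Shake the remaining patient spots for **one hour at 65 °C**, which is the change that matters most. Include day 0 so that all visits are treated alike.
5. Bind, wash and elute immediately. Any spots you cannot finish that day should stay dry.
6. Put a blank and a low-density positive through every batch. The positive should give roughly Ct 29–30 for 18S, although you should establish your own reference. If it fails, treat that batch's negatives as unresolved.
7. Fit the model to the new results, placing each event between the last positive visit and the first sustained negative. Right-censor patients who are still positive at their final visit.

Do not try to rescue the original data with a correction factor, because an undetected sample gives you nothing to scale.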